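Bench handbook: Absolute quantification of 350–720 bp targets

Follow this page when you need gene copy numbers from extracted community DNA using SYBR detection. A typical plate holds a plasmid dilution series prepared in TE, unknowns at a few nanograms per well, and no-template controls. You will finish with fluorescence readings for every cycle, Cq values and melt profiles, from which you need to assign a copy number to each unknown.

1. Supplement the whole master mix with DNA your primers cannot amplify, to 0.05 ng/µL final. Otherwise, DNA-starved standards may underperform and make unknowns read high.
2. Keep a few unsupplemented standards and unknowns initially, since evidence is sparse and mixes differ.
3. Fit baselines to raw traces in LinRegPCR, then fit log10 fluorescence over four to six exponential cycles. Individual traces reveal differences that an acceptable standard curve conceals.
4. Compute 100 × (10^slope − 1) per well. Accept comparable percent efficiencies of 70–110% for standards and unknowns, because calibration assumes that they amplify alike.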